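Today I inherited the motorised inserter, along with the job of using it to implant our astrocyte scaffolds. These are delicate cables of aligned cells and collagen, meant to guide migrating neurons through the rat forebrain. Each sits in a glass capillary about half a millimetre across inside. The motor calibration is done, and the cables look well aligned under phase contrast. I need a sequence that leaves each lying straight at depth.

Normally I would descend and retract over a fixed piston, but brain entering the capillary could crumple the cable before retraction begins. I will therefore slip a sterile, snug polymer jacket over the loaded capillary, its end heat-sealed, trimmed to 0.5 mm, and slit lengthwise three times. At depth, I will immobilise the glass, pull the jacket until it splits, then raise both with the piston stationary. Evidence is slight and comes from needles, so I will check tearing in gel, then cable shape immediately after implantation.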